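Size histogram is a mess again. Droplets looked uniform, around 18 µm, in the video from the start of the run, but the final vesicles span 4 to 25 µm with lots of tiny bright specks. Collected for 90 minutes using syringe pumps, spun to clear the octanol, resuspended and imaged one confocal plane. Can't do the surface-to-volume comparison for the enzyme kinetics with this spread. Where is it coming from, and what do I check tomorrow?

Much of the spread probably comes from imaging one plane, since vesicles cut away from their equators look too small. That can't turn 18 µm into 25 µm, though, so something else is changing too. The specks are probably octanol droplets or lipid debris. Check in this order tomorrow:

1. Take a z-stack of the existing sample at 1 µm steps and measure each vesicle at its widest. Count only rings with a clear lumen. If the small tail disappears, it was sectioning.
2. Record the junction every 15 minutes and collect separate fractions. Syringe pumps can drift or pulse, and wetting changes over 90 minutes. If sizes wander, discard the startup material, use smaller glass syringes and shorten the collection.
3. Image one fraction before and after spinning. More specks or a wider spread afterwards means handling damage, so let the octanol float off and use wide-bore tips.
4. Measure the osmolality of the inner, outer and resuspension solutions. Aim for agreement within about 10 to 20 mOsm/kg, especially if the whole population shifts after resuspension.

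You may not need a narrow histogram for the kinetics. If you can follow individual vesicles, plot each rate against its own surface-to-volume ratio, 3/r, and the spread becomes useful.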